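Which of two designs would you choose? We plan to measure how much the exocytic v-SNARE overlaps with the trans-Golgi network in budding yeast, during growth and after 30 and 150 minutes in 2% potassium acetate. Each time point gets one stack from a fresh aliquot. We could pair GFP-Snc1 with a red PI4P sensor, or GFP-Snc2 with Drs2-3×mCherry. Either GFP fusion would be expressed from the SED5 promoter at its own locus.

Most people would worry about bleaching over such a time course, but fresh aliquots mean that no cell is imaged twice.

My concern is that the treatment may act on the labels themselves. An overlap score only describes compartments while both labels still mark them, and even closely related proteins can differ in whether they do.

Your first design loses both. Starvation lowers Golgi PI4P and releases the sensor, while GFP-Snc1, at this expression level, retains foci in under 5% of cells. You would be correlating two hazes, and might decide that the v-SNARE occupies hardly any compartment at all.

Take the second design. Snc1 cannot substitute for Snc2 in this experiment, because Snc2 stays bright as the trans-Golgi network gathers into a few large foci. That is an observed difference whose cause remains unknown. Drs2, being an integral protein, stays in the membrane when peripheral ones are released.

At each time, first score the fraction of cells with foci in each channel, expecting roughly a tenth of starved cells to lack Drs2 foci. Then measure the correlation. Snc2 and Drs2 each overlap more with the integral marker Tlg2 during starvation, so their overlap with each other should rise too, but confirm that directly in your strain.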